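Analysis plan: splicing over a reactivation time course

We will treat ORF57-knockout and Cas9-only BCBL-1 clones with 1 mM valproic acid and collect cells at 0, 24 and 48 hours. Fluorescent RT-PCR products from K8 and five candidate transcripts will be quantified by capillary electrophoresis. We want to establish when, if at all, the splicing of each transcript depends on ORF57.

Induced Cas9-only BCBL-1 clones contain much less ORF57 than parental cells, although they support lytic replication. The clones alone thus compare low protein with none, so every collection will include parental cells induced in parallel.

We will blot ORF57 against a parental dilution series, with an induction marker, and add further established targets to the panel. Peak areas will be converted to 100 × inclusion/(inclusion + exclusion).

A real dependence could be missed through too little ORF57 in the control or through compensation in the knockout. For K8, compensation is the likelier explanation, and the blot cannot detect it.

Only nulls essential to our conclusion will be pursued. Where the control is low and parental cells alone differ from the knockout, we will try graded rescue up to the parental level, changing to a control near that level if splicing follows dose. Where all three agree, or the control has parental levels, we will try acute depletion in parental cells.

A null will stay classified as unresolved unless control expression matches parental, established targets respond and depletion agrees.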